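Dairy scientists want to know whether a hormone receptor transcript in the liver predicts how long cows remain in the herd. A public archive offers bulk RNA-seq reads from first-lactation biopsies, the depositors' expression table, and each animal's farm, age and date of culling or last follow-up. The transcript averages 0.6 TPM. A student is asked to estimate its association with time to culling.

Question 1: Why is one model on the deposited table insufficient?

Answer: When reads are this rare, annotation and assignment rules can reshuffle the animals. In human tumors, routine quantifications of such a gene can correlate at merely 0.4 or so and lead to different conclusions. Support for that figure is slim, and cattle need their own check.

Question 2: What should the student do?

Answer: She should obtain a separately processed quantification, from the raw reads if necessary, and fix the primary source before examining culling. Using only cows present in both, she calculates Spearman and Pearson correlations and the proportion falling on the same side of the median. She then standardizes each source to mean zero and SD one and fits the same continuous Cox model twice. Her report names both pipelines and includes their agreement, per-SD hazard ratios and confidence intervals.

Question 3: What if only the secondary source gives a significant association?

Answer: The primary estimate stands, and she notes that the conclusion is sensitive to processing. This shows neither that the estimates differ statistically nor that either source is more accurate.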